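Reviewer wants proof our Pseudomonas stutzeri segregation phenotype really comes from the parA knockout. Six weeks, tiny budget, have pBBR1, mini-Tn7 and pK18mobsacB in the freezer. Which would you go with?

I'd restore the native locus with pK18mobsacB. In P. aeruginosa, added par copies can fail to rescue even at normal-looking protein levels, probably because ParA and ParB need close balance. P. stutzeri may be more forgiving, so run mini-Tn7 alongside. It is stable without selection, and a single copy limits the ParA excess that can itself disrupt segregation with pBBR1.

1. In weeks one and two, build the repair construct. For Tn7, clone parA with its native promoter, which may lie upstream of gidA. Build parAB too in case the knockout reduces parB expression.
2. In weeks three and four, select both crossovers and sequence the repair, since the integrant may stay defective. Deliver each Tn7 with the transposase helper (check you have it) and confirm insertion downstream of glmS by PCR.
3. In week five, compare with wild type and mutant, including empty Tn7 controls. Score about 1,000 DAPI-stained cells per strain, blind, in three replicates (5,000 total to support full rescue).

Successful repair rules out secondary mutations even if Tn7 fails, but leaves effects on ParB open. Rescue by parA alone also excludes polarity, whereas rescue only by parAB suggests polarity or imbalance.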